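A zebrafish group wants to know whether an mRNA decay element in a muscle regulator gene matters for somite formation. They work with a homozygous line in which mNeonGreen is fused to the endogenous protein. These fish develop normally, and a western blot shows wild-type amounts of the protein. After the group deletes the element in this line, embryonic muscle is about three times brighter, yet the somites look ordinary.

**1. Does this show that excess protein is harmless?**

No. The tag could weaken the protein enough that even triple the amount causes no defect.

**2. Why don't the earlier checks settle this?**

Healthy fish show only that activity suffices for ordinary development. The blot measures only abundance.

**3. What should the group do?**

They should make the identical deletion in untagged fish, keeping both parents as controls. They should measure expression in tagged embryos and base phenotypic conclusions on untagged ones, grading somites in both. Similar mRNA increases with milder defects in tagged embryos point to tag interference.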